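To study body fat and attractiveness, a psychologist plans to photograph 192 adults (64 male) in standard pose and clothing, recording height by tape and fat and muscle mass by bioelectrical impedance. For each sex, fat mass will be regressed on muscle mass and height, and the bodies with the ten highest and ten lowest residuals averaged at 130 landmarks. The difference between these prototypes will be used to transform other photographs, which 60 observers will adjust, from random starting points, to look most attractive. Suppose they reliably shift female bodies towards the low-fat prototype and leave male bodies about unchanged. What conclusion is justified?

Your interpretation depends on what separates the prototypes. Larger people do carry more fat and more muscle, so selecting on raw fat mass would mix the two. Your residuals, however, are uncorrelated with measured muscle and height by construction. Two groups of ten will still differ by chance, by roughly 0.45 standard deviations of muscle, but they will be separated by roughly three to four residual standard deviations of fat. With plausible spreads, that means a kilogram or two of muscle against perhaps 15 to 20 kg of fat. Impedance error could add some leakage, but muscle would need to differ several times more to rival fat. Comparing the groups' mean muscle masses will confirm this.

You might also wonder whether the male transform is too weak to reveal a preference. You select ten of 64 men at each end, compared with ten of 128 women, giving separations of roughly 3.0 and 3.7 residual standard deviations. That is a modest difference, and both transforms should be plainly visible. Expressing the adjustments in kilograms puts them on a common scale.

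Finally, an unchanged male average could reflect indifference, since random starting points also average to the middle. That would require the final settings to be widely scattered or to follow their starting points. It is unlikely across such a visible range of fatness, and your existing data would show it.

You can conclude that these observers prefer female bodies with a shape indicating less fat than the photographed women had, at approximately constant muscle and height. For male bodies, the preferred level is close to what the photographed men already had. This does not mean that male fat is irrelevant to attractiveness or that ever-thinner women would be preferred, and both findings are relative to this sample's starting body composition.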